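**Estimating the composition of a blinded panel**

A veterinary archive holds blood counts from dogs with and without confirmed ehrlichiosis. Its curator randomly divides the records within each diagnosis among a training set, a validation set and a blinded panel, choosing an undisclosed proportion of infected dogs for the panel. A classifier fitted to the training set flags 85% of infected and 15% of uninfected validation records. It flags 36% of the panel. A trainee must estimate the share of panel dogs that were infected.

The standard solution is to invert the classifier's error rates. If π is the infected share, the expected flagged fraction is f = π × sensitivity + (1 − π) × false-positive rate. Rearranging and substituting gives π = (0.36 − 0.15)/(0.85 − 0.15) = 0.30.

This reasoning requires that blood counts within each diagnosis follow the same distribution in the validation set and the target. That requirement often fails between clinics, where ages, instruments and competing illnesses differ even if the counts look broadly alike. The division then enlarges any unrelated change in the flagged fraction, sometimes producing an answer below zero or above one. A new clinic should therefore measure its prevalence with confirmed diagnoses.

Here, the curator allocated records at random within each diagnosis from a single archive. Infected dogs in the panel differ from infected validation dogs only by chance, as do the uninfected dogs. The requirement is met by design, and further diagnostic testing is unnecessary.

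The trainee should report 30%, with an interval obtained by resampling both the validation and panel records and repeating the calculation.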